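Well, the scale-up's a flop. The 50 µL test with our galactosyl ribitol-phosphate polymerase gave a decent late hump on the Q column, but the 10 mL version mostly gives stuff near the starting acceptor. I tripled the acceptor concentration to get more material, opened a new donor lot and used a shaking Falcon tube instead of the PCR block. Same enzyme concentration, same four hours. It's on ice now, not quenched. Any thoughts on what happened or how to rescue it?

My best bet is the tripled acceptor, and the batch is probably rescuable. If the donors stayed the same, each chain now has a third as much donor and enzyme available, so you'd expect shorter products. Next I'd suspect the new donor lot, which could be weak or degraded, and either donor running short stops an alternating polymerase. Third is the Falcon, since shaking can denature enzyme at the air surface and 10 mL warms slowly.

Keep it unquenched on ice and take five 50 µL aliquots. Add nothing to the first, fresh enzyme to the second, both donors to the third, and enzyme plus donors to the fourth. Use the new lot, adding enough to restore the original donor-to-acceptor ratio. Make the fifth like the fourth but with the old lot, if any remains. Run them for four hours in the PCR block, alongside your original recipe made with the new lot, then check them on the Q column.

If donors alone restore the hump, they were limiting. If enzyme alone does, it had died or was spread too thinly, and you may well need both. If only the old lot works, or the original recipe now fails, replace the new lot. If the untouched aliquot catches up, it just needed more time or warmth. Your existing trace may give an earlier clue if you recorded 260 nm, as plenty of UDP and CMP with one donor gone points to exhaustion.

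Apply the winning treatment to the bulk, which should tolerate a night on ice. Check the pH of the donor stocks first and keep magnesium in step with the extra nucleotide. Warm it in a water bath, leave it unshaken, and check a sample before quenching.

If nothing works, run a sample beside the starting acceptor on a 25% polyacrylamide gel. Galactose can offset the retention gained from each phosphate on short chains, so they may have grown more than the trace suggests, though that's uncertain for your repeat and column. You can then recover the short chains on the Q column, desalt them and reuse them as acceptor. Next time, keep the test concentrations and increase only the volume, trying 1 mL first.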